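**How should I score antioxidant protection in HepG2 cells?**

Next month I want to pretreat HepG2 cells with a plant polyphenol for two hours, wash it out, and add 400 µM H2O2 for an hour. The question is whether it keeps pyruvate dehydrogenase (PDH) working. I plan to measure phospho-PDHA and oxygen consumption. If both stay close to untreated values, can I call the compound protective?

**Best answer**

A quick verdict from those readouts could credit your compound with protecting an enzyme that is still inhibited. In HepG2 cells, peroxide cuts PDH activity while phosphorylation shifts only slightly. In HEK293T cells, it inhibits PDH by oxidizing DLAT cysteines even as oxygen use goes up.

Run cells with and without peroxide, each with and without polyphenol. From every harvest, take both your blot and a mitochondrial lysate. Measure pyruvate-driven NADH production with 0.2 mM GNE-140 to stop lactate dehydrogenase interfering, and compare each peroxide group with its matching control. Labs get differing answers here, so verify that peroxide alone inhibits PDH in your hands.

Is this certain to settle it? No. The assay catches inhibition that your other readouts miss, but it cannot tell you flux inside intact cells. Nor is Trolox a guaranteed positive control: it restores activity after GLO1 loss, but is unproven against peroxide.

If peroxide lowers activity without raising phosphorylation, set the blot aside and test DLAT oxidation. Claim PDH protection only if the polyphenol reduces the measured activity loss.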